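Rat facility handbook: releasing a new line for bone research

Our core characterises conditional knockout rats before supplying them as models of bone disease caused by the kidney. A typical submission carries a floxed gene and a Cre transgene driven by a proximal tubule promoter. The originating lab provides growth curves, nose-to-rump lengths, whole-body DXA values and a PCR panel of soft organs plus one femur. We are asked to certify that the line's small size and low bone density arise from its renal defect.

1. Test the spine for excision as a separate sample. Vertebrae, spinal cord and limb bones have different embryonic origins, and fleeting early Cre activity leaves permanent deletion, so femur cannot represent them all. Collect lumbosacral spine, separating bone from cord where possible, plus tail vertebrae, long bone, kidney cortex, intestine and endocrine organs.

2. Sample several rats, including any deformed ones, because recombination can vary. Screen for germline deletion in ear or muscle, since a tail band may be regional.

3. Inspect tails from birth and radiograph even normal-looking animals. Tabulate curling, wedging and fusion by genotype. These defects can shorten a rat and push projected density up or down. Focal defects present at birth suggest a developmental cause, especially if they match the gene's known neural or skeletal roles.

4. Keep limb measurements apart from spinal and whole-body values. A positive spine makes body length and total density potentially confounded. Changes in unrecombined bones, backed by mineral and hormone data, are stronger evidence of a systemic effect, which can coexist with a local one.

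5. Map any spinal activity with a Cre reporter in embryos and adults. Check whether the labelled cells express the target gene, because deletion may be harmless if they never do.

6. Confirm with an independent or adult-induced proximal tubule driver where available. A defect that vanishes despite similar renal dysfunction probably has an extrarenal or developmental source. For null/flox lines, include Cre-negative null/flox rats to control for heterozygosity throughout the body.

7. List the tested tissues on the certificate. If spine was unavailable, state that axial deletion has not been ruled out.

This precaution comes from mouse γGT-Cre, which can recombine in spine while long bone stays negative. The evidence covers one gene, with the cells unidentified and their role in malformation inferred, so judge each rat line on its own results.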